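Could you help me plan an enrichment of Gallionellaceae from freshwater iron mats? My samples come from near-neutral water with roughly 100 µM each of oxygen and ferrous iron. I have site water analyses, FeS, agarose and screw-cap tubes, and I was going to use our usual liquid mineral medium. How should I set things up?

Give the cells somewhere to settle away from the FeS. Their oxides drag them down, and a flat plug would receive them with practically no oxygen. Let plain agarose set first, then tilt the tube and solidify FeS agarose along one side, keeping a shelf uncovered. Replace your usual medium with liquid matched to the site's Na, K, Mg and Ca. Keep air overhead initially, because field-level oxygen there would probably starve the bottom. Use uninoculated tubes to confirm that O2 and Fe(II) at the shelf itself resemble your field measurements.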